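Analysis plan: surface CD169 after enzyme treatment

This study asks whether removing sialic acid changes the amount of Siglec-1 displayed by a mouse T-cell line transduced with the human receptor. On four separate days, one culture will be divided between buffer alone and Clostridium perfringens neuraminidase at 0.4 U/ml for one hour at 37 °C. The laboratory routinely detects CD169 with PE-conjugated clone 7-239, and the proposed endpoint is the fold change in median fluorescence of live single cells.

Staining with 7-239 depends on accessibility as well as abundance, because a cell's own sialic acids can mask Siglec-1 even from a nanomolar antibody. We therefore expect the proposed endpoint to rise without any added receptor. Clone 7D2 also blocks ligand binding but responds little to unmasking, so it will be our approximate abundance endpoint.

We will confirm reduced MAL-II staining, titrate both clones on both arms, and stain with each clone in its own tube. For each clone and day, we will calculate:

R = (treated median − background) / (buffer median − background)

The uncalibrated unmasking index is R(7-239) / R(7D2). Values reproducibly above one, with 7D2 nearly unchanged, will be read as better access to a similar amount of receptor. If both clones rise substantially, we will assess abundance by surface biotinylation and immunoblotting.

GM3 liposome binding should also increase and be prevented by Siglec-1 blockade. It will not be normalized to 7-239.

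Because evidence for this clone difference is limited, we will estimate the shift without assuming its size.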